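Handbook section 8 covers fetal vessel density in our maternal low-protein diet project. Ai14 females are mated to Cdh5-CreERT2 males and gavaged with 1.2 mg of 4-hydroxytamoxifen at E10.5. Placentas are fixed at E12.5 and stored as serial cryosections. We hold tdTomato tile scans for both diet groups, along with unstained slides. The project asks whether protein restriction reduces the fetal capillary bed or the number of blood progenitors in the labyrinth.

1. **Sketch the expected labeling before measuring.** Starting from maternal blood, draw labeled sinusoidal trophoblast giant cells, labeled syncytiotrophoblast I (SynT-I), unlabeled SynT-II, and mostly labeled fetal endothelium. Because tdTomato borders both circulations, thresholding the scans overestimates fetal vasculature. Trophoblast probably expresses Cdh5, and it inherits the sire's driver just as the embryo does. Invasive trophoblast around decidual vessels will also be red.

2. **Confirm the dosing date.** Our E10.5 pulse should label about 70% of placental hematopoietic progenitors. An E7.5 pulse marks very few progenitors and little labyrinth endothelium, but labels most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

3. **Image tdTomato with both MCT1 and MCT4 by confocal microscopy.** MCT1 identifies SynT-I, and MCT4 identifies SynT-II. Using only MCT4 makes trophoblast appear spared. Red signal on the maternal side of that band should belong to SynT-I or large-nucleated giant cells.

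4. **Measure vessels with Endomucin or CD34 on adjacent sections.** This step matters most for the diet comparison, since it keeps red-rimmed maternal spaces out of the capillary count.

5. **Require c-Kit, nuclear RUNX, and a position inside a fetal vessel for every progenitor.** Sinusoidal giant cells also carry both c-Kit and tdTomato.

6. **Calculate labeling for each cell type.** Divide tdTomato-positive, marker-positive cells by all marker-positive cells. Use length or area for syncytia, which have no separate cells to count.

7. **Limit your claims.** The pulse also labels aortic endothelium, so red progenitors may have arrived from elsewhere. If you add a floxed gene, test its deletion directly in endothelium and trophoblast, because Ai14 recombines more readily than many alleles.

The evidence for this pattern is limited, and the size of the overestimate is unknown. Run step 3 in both diet groups, and repeat it whenever the dose, stage, reporter, or Cdh5 line changes.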